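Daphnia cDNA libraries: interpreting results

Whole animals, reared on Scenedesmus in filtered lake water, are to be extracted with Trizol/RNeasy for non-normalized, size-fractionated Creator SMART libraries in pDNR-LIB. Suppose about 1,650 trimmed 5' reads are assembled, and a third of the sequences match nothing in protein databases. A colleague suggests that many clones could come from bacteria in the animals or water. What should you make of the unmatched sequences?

Treat them as mostly real Daphnia transcripts. Bacteria are certainly present, but SMART cDNA synthesis is primed with oligo(dT), and bacterial RNA generally lacks long, stable poly(A) tails. The animals also supply most of the RNA, so occasional mispriming should yield only a few bacterial clones, nowhere near a third of the library. Moreover, bacterial proteins are well represented in databases, so most bacterial coding sequences would show up as recognisable matches.

The unmatched sequences are most likely reads dominated by untranslated regions, coding fragments too short to score, and fast-evolving or lineage-specific genes. Keep them in the collection and report them as transcripts with no detectable protein match.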